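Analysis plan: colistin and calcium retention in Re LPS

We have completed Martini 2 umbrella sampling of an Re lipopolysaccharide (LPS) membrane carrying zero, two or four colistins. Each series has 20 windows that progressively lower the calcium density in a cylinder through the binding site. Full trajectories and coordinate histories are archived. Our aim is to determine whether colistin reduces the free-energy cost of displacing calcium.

Before comparing profiles, we will screen every window for freezing. In Martini 2, calcium depletion can immobilize sugars, ions and water. Colistin brings this on at milder depletion, which may reverse its apparent effect despite good convergence. Over each window's final microsecond, we will make separate time-averaged lateral density maps of calcium, LPS core and headgroup water, and calculate lipid A phosphate root mean square fluctuations. Sharp water spots, with fluctuations below those of the unbiased, peptide-free membrane, will mark a window as frozen. As a precaution, we will compare only ranges where all loadings stay mobile. If none exists, we will report displacement and freezing as inseparable.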